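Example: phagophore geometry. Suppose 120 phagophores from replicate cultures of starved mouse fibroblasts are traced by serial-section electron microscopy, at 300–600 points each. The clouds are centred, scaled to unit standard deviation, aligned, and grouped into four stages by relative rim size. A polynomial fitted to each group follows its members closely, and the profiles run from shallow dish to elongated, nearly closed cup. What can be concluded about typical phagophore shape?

Phagophores in these cells have a characteristic shape at each stage, ranging from a shallow dish when the rim is relatively wide to an elongated cup when it is nearly closed. The four fitted profiles can be taken as representative of those shapes.

Centring and alignment remove only position and orientation, while scaling each cloud by a single factor removes size and preserves proportions. The elongation therefore belongs to the traced structures themselves. Pooling could mislead if large and small phagophores at the same stage had different forms, because the average might then resemble neither. In that case, however, the rescaled clouds would separate into families or scatter widely around the fitted curve. Here each polynomial follows its members closely, so any dependence on size is too small to change the description.

With 120 structures from replicate cultures, each traced at hundreds of points, the sampling is also ample. The typical nearly closed phagophore is an elongated cup, and the profiles provide a sound quantitative description of its more open forms too.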